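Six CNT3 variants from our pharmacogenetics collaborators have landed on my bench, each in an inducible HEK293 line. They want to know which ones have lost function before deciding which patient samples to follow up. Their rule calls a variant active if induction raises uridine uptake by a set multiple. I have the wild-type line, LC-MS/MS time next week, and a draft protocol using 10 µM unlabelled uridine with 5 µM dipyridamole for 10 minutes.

The pairing of dipyridamole with unlabelled uridine is what needs attention. The readout includes the cells' own uridine, and blocking both ENT1 and ENT2 can inflate the uninduced signal severalfold, possibly by trapping it. Even with higher induced uptake, the wild-type ratio could halve, and I might call a partly active variant dead.

Before touching the variants, I will run induced and uninduced wild-type cells with no inhibitor, with 50 nM nitrobenzylthioinosine to block ENT1, and with dipyridamole. I expect the second to win, but that comes from only one cell system. Each arm needs uridine-free blanks to reveal endogenous retention. I will leave those unsubtracted to keep the denominator stable.

I will adopt whichever arm has the widest induced/uninduced ratio and reset the cutoff using our good wild-type batches. To grade residual activity, I will use (induced rate − uninduced rate)/uridine concentration within the linear period.

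Any gemcitabine follow-up needs its own comparison, since dipyridamole can improve that ratio.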